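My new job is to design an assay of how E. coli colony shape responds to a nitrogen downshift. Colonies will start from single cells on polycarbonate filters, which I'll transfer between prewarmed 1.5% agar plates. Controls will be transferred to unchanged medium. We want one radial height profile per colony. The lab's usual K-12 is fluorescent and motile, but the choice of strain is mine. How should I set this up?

The transfer itself might disturb growth, but the controls get the same handling, so I can set that aside.

More awkward is that this is a stack, with the immobilizing material at the bottom and the things to be immobilized on top. Properties of a buried layer needn't survive to the exposed face. Whatever can propel itself may find enough liquid up there to do so.

On PVDF over hard agar, motile K-12 does move, and grows into asymmetric colonies that vary from one to the next. Polycarbonate has different pores and wetting, so for my filters this is only a suspicion. If it holds, radial profiles will be smeared, and I could miss a real response to the downshift.

Since agar hardness is no guarantee on a filter, I'll make a ΔfliC derivative, which has no flagellin. On PVDF that suffices for reproducible, axially symmetric colonies, so I'll leave *flu* and *fimA* alone. I'll grow both strains on polycarbonate, image them at 24 hours and again after transfer, and compare outlines, directional profiles and independent replicates. If movement matters here, ΔfliC should be visibly more regular. Once its symmetry is confirmed, I'll use it for both shifted and control colonies.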